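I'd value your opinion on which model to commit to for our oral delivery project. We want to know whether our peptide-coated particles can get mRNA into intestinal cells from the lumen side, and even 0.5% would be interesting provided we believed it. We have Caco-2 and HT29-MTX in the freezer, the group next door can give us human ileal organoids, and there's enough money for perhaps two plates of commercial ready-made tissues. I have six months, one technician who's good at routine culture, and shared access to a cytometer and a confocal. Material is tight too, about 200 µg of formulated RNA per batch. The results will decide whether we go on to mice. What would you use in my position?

I'd commit to Caco-2/HT29-MTX inserts for the routine work, and base the mouse decision on confirmation in the commercial tissues. The co-culture suits your technician and gives you a barrier with some mucus, but it is too unlike real intestine to decide alone.

Seed at 9:1, about 60,000 to 100,000 cells per square centimetre, on 6.5 mm, 0.4 µm clear polyester inserts. Grow them for 21 days, and start a plate weekly so that you're never waiting. Try 0.1, 0.5 and 2 µg RNA in 100 µl apically for four hours, then read at 24 hours. In triplicate, that uses about 8 µg per formulation, so one batch goes a long way. Check each batch on subconfluent cells first, so you can tell dead particles from a good barrier.

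To make 0.5% believable, compare against uncoated particles and coated particles carrying nonfluorescent mRNA. Collect 30,000 to 50,000 live singlets, giving 150 to 250 positives, and aim for background below 0.05%. Measure resistance before and after dosing. An EGTA-opened insert shows whether access is the limitation.

Confirm by confocal that positives sit within intact epithelium, because cells at edges and holes transfect much more easily. Primary cultures can also carry unpolarized cells on top of a sealed sheet, which could supply your whole 0.5%. That may not happen in your models, but check each before trusting flow. Stain nuclei, ZO-1 and E-cadherin, take 1 µm steps, and use side views to count positives sharing their neighbours' junctional belt separately from those above it. If many sit on top, check undosed inserts, earlier time points and apical washes, since they may have been extruded after real delivery.

Spend three months finding your best two formulations, then test them on one commercial plate, keeping the second for an independent particle batch. Order early, and expect to rely more on imaging there, as those tissues can be awkward to dissociate.

Ileal organoid monolayers would be my first choice if your neighbours already grow them on inserts and will supply them, or if your peptide's receptor is missing from Caco-2. Otherwise, establishing them could consume half your time. They are also worth trying before you accept a negative result.

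I'd go to mice if delivery to cells within the epithelium reproducibly beats uncoated particles in primary tissue with the barrier intact. Before that, check that activity survives simulated intestinal fluid and that the peptide recognises the mouse target.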